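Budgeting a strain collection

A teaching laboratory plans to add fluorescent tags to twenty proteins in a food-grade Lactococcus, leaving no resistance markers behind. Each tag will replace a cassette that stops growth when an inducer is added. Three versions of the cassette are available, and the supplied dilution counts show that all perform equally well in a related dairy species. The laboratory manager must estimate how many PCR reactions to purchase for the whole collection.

Measure all three versions in the strain to be tagged before ordering anything. Versions that are indistinguishable in one species can differ a thousandfold in a relative because of one repressor residue. Adding a modest safety margin to the supplied figures cannot cover a complete loss of selection. This behavior is known from a few oral streptococci, and their figures cannot predict the best version for Lactococcus.

Sequence each repressor, promoter, ribosome binding site, and toxin gene, and check the host for a matching antitoxin. Insert the versions at an intended locus, then plate dilutions of several clones with and without inducer. The ratio R is uninduced CFU/mL divided by induced CFU/mL. Keep a version that reaches 1,000 with normal uninduced growth, and recheck it at every locus, since sites can fail individually.

For replacement frequency f, the correct fraction is approximately p = f/(f + 1/R). Budget ln(0.05)/ln(1 − p) reactions per tag, rounded up, for a 95% chance of each hit. At f = 0.001, twenty tags need about 100 reactions when R is 1,000, and about 60,000 when R is one. The latter calls for a different cassette.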